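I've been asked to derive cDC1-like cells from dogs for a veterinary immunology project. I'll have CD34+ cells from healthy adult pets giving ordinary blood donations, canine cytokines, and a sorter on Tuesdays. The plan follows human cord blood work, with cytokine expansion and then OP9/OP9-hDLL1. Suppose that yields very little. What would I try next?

I'd be borrowing across cell sources as well as species, and the source is easy to overlook. A recipe supplies what its original cells needed, which may be less than mine need.

These dogs won't be mobilized. In people, progenitors from such blood can sit unexpanded in cytokines and grow badly on OP9 alone. If dogs are similar, which I can only suspect, I might wrongly condemn the cytokines or the sort.

So I'd drop pre-expansion and put 1,000 progenitors directly onto 2,250 irradiated bone marrow mesenchymal stromal cells plus 750 irradiated OP9-hDLL1. The human version can reach about 100-fold expansion, ten times the OP9-based yield, with a higher cDC1-like fraction, probably because the marrow cells support growth. Not every lab finds the same. I'll split each dog's cells between the two feeder mixes and count live and cDC1-like cells at two and three weeks.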